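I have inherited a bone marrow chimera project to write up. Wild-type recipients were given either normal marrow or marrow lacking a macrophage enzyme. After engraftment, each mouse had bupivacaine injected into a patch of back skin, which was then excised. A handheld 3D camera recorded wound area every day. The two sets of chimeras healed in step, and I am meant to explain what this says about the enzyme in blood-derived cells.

Matching curves like these arise when the enzyme contributes little, or when something in the procedure removes the advantage it gives. Bupivacaine could do that. It can slow closure for days while leaving the final day unchanged, and the concern reaches beyond nerve genes. Dampened cytokine production is a possible, untested reason.

I can't call the enzyme dispensable until we repeat without the drug. Nor can I assume masking in chimeras, given the scant and conflicting evidence.

I'll randomise both marrow groups concurrently to saline or bupivacaine, with shared alternative analgesia chosen with our vet. For each mouse, I'll express area as a fraction of day 0, f(t), and sum [f(t) + f(t+1)]/2 across days 0–5. My contrast is the deficient-minus-normal difference with saline, less that difference with drug. It needs a confidence interval and groups sized from pilot variance. If bupivacaine slows the normal-marrow mice and narrows the gap, I'll read that as masking.

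For now, my draft will name the drug, explain the risk and leave the enzyme's role unresolved.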